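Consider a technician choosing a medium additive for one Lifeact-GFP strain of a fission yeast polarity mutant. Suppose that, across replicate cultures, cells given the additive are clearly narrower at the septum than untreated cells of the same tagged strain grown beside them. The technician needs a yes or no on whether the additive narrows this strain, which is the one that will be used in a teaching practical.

Reporter strains call for caution when a supplement seems to do nothing. For example, tagged hob3∆ dug1∆ cells look unchanged by glutathione although untagged ones narrow, so such a negative needs untagged width measurements with and without the degrading enzyme.

Here the response is already clear, the controls carry the same reporter, and the question concerns only that strain. There is no missing effect to explain, and further strains would not alter the answer. The technician should record a yes and use the additive in the practical.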